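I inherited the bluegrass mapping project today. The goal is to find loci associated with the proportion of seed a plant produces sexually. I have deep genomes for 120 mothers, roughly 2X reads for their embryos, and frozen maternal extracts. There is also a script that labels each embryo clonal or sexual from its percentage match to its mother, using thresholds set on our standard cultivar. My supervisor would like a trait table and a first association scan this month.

The scan depends on those labels, and I don't know what a true clone of each mother would score. Certain genotypes disagree with their own deep sequence unusually often in shallow libraries. The script would call their clones outcrossed. If those plants are related, I could map genotyping error and mistake it for sexuality. Matching the cultivar's ploidy, depth and chemistry won't exclude that.

Could I just subsample the deep reads? That would reuse one library and hide the differences between preparations. I need the freezer extracts.

I'll run one to three 2X libraries per mother, prepared like the embryos, plus known clonal and sexual controls. I'll calculate homozygous and heterozygous match separately, requiring 50 sites of each, and inspect every mother before pooling. Low-scoring groups get their own fifth-percentile thresholds. Where they lack known clones, I'll lower the heterozygous threshold by the gap between the fifth percentiles of ordinary replicates and known clones.

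Until then, wholly failing families get a missing trait value. I can't predict how many are affected, and I'll check unusual ones by seed flow cytometry.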